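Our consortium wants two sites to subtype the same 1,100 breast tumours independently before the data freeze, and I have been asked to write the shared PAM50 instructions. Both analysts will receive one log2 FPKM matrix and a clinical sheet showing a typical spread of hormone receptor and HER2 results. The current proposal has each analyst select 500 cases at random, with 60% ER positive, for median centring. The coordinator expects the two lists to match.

As proposed, two flawless analyses could disagree on fifty or so patients. The sites' medians will be very similar, but so many tumours are nearly tied between centroids that very similar is insufficient. Sharing a seed would merely hide that sensitivity.

My instructions need a second stage. After labelling all 1,100 tumours the proposed way, each analyst will calculate per-subtype gene means from the entire original matrix. The new baseline for a gene is the simple average of its subtype means, with every subtype counting equally regardless of size. Both sites will omit Normal-like from the average if it is rare. They will subtract this baseline from the original log2 values and choose the highest Spearman correlation again.

The two baselines will now rest on almost identical groups, so I expect nearer 1% discordance than 5%. I will verify that through pairwise comparison of ten random starts, and identify remaining switchers and narrow wins. The coordinator should also hear that agreement between sites does not validate the biology.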